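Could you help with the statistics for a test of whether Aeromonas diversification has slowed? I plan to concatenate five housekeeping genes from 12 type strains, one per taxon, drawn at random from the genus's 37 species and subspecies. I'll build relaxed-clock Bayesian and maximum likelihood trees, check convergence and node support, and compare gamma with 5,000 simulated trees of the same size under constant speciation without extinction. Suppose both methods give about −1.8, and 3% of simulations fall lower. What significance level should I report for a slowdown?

The thing to check is whether your simulated trees were produced the same way as your real one. Yours contains 12 of 37 taxa, about a third, whereas a simulation grown to 12 tips contains every lineage. Random sampling usually preserves deep splits, since any descendant can represent them, but a recent split between two sister taxa survives only if you draw both, which happens about 10% of the time. Your nodes will therefore crowd towards the root even if speciation never slowed.

That shift is large relative to your signal. Complete pure-birth trees give gamma centred on zero with a standard deviation near one, which is why −1.8 lands at about 3%. Sampling 12 of 37 moves the centre, by my rough estimate, to between −0.9 and −1.0, with a similar spread. Your value is then less than one standard deviation below expectation, and the 5% cutoff moves to roughly −2.5. Agreement between Bayesian and likelihood trees doesn't help, because both lack the same taxa.

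Undescribed species would push in the same direction, but less strongly. A true total of 50 would lower the expected gamma by roughly another 0.2 to 0.3. That only weakens a result already made nonsignificant by the 25 known omissions, so it wouldn't change the verdict.

Don't report P = 0.03. Simulate 5,000 constant-rate trees with 37 tips, randomly prune each to 12, and report the fraction with gamma at or below −1.8. This is the Monte Carlo constant-rates test, and your random draw suits its assumptions. I expect a one-tailed P of roughly 0.2, with the exact figure coming from that simulation. You would have no significant evidence of a slowdown, although 12 tips give too little power to exclude one.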